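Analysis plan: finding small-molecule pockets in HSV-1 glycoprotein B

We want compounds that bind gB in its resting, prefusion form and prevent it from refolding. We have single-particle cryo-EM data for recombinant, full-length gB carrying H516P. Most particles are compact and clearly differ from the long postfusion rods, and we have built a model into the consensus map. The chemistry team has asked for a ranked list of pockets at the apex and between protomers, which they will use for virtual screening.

Pocket ranking must wait for a model of the closed trimer. The central helices of gB are straight in both the closed prefusion and postfusion states. They kink and splay in an open intermediate, called the primed state. H516P traps this intermediate, probably because proline penalizes both straight forms. Cavities at the apex of our model may therefore be absent from resting gB.

1. Express wild-type residues 31–904, behind a signal peptide and an N-terminal affinity tag, in human suspension cells. This change matters most. The construct retains the membrane-proximal region, which holds the fusion loops, and the tethering helix near residues 90–105, which links protomers.

2. Extract in DDM/CHS at pH 8, purify, and collect new images. Expect roughly four particles in five to be closed.

3. Set aside the postfusion particles and subclassify the rest in three dimensions. Call a class closed if it has straight, tightly bundled helices and a sealed apex. Call it primed if it has kinked helix tips, a cracked apex and weaker tethering-helix density. Count all three states, noting that aggregated postfusion trimers may go uncounted.

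4. Refine the closed class alone and rank pockets on that model. Superimpose the H516P model and list separately any pockets that appear only on opening.

5. If binding assays need uniformly closed protein, make S392C/A527C without any proline, and verify its structure against wild type. This disulfide pins domain II to the central helix. It also distorts the loop carrying residue 392, so keep wild type as the docking target.

The expected proportions rest on limited evidence from detergent-solubilized protein, and step 3 will show whether they hold for us. Priming may also be natural flexibility rather than a required fusion step, so a compound that favors closure will still need a functional test.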